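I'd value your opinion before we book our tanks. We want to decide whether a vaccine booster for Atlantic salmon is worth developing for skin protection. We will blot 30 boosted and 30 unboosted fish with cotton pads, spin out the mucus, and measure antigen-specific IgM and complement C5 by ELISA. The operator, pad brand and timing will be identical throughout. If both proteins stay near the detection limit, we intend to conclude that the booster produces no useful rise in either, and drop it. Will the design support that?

No, it won't as it stands. Cotton lowers both the C5 and the specific IgM readings in salmon skin mucus, probably by retaining some protein. Treating the groups identically won't protect you, because a real rise could be pushed down towards the detection limit.

Nor should you simply switch to another single material. Medical wipes lower C5 with no detectable loss of IgM, while gauze lowers IgM with no clear loss of C5. Choose for each protein before the experiment begins.

1. Cut your candidates to 2.5 × 7 cm. Start with Kimberly-Clark medical wipes for IgM and Norgesplaster gauze for C5.
2. Scrape mucus from several spare fish, including immunised ones, so that you have weak and strong samples. Divide each into 300 µL aliquots, one per material and one control.
3. Load these into 0.45 µm centrifugal filter tubes containing the materials. Leave the control without absorbent, since it is what reveals a loss. Spin at 13,000 × g for 10 minutes at 4°C.
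4. Run both ELISAs against standard or reference dilution curves, with matched aliquots on one plate.
5. Calculate percentage recovery for each protein as 100 × concentration with absorbent / control concentration. Look for high, consistent values, especially in the weak samples.
6. Compare gauze with wipes for C5 at matching sites on opposite sides of the same live fish. Mucus absorbed with wipes reads lower for C5 than mucus scraped or wiped off. That gap belongs to the whole collection method, and gauze may not close it.

Use one material only if it passes for both proteins. Otherwise, collect with two, keep their filtrates apart, and give each a fixed body site, because specific IgM reads higher at the tail than the trunk. Replace the cotton and finish these checks before letting low readings decide the booster's future.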